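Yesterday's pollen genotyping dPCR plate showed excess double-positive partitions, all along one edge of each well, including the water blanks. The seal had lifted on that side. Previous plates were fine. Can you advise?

The lifted seal is almost certainly the cause. Evaporation or uneven pressure can shrink or underfill partitions along one edge, raising their fluorescence in both channels so that they are called double-positive even without template. Contamination would scatter positives across the well, usually with plenty of single positives.

To confirm, look at the partition images and reference dye channel for abnormal partitions along that edge. In the blanks, the false positives will probably form a diagonal smear on the two-colour plot.

I would rerun the plate, since even a few false double positives can distort a rare genotype frequency. Masking the same strip in every well is fine for a provisional look. Use a fresh plate and seal, make sure the rim is dry, and follow the manufacturer's sealing procedure, paying particular attention to the edges. Include blanks on both sides and a sample that worked previously, and inspect the seal before and after cycling.

If it lifts again, try another seal lot and check the roller or sealer and the plate's seating. Repeated failure on the same side calls for a service check of the clamp or lid. If the seal holds but the blanks show scattered, full-strength positives, replace the water and reagent aliquots.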